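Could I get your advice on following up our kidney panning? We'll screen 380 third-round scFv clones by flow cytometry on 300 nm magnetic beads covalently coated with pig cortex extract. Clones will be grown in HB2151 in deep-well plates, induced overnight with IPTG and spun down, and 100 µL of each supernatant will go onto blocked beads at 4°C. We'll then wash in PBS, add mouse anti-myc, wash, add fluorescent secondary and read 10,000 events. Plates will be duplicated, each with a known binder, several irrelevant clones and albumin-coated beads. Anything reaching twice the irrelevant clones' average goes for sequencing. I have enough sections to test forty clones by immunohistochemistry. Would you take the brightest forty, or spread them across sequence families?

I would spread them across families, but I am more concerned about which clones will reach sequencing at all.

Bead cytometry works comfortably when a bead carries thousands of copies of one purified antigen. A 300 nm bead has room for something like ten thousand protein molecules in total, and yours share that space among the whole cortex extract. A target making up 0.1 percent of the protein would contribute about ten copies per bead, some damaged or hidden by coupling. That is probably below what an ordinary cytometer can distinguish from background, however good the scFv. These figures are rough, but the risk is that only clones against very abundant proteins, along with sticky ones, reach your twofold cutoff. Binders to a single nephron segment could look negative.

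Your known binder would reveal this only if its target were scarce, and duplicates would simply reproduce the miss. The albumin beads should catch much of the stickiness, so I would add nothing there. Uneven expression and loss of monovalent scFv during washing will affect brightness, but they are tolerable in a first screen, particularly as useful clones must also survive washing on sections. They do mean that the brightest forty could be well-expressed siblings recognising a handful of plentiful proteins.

Does this screen need to find every binder, though, or only supply good candidates for forty sections? You have not asked for a particular rare target, so missing some is tolerable, and larger beads would bring more background for an uncertain gain. What matters most is whether a positive can be believed. HB2151 produces soluble scFv and you detect its myc tag, so there are no phage particles to stick to the beads and stain in proportion to their titre. Washing removes free scFv, the irrelevant clones set the background, and the known binder shows whether detection works on each plate.

Run the screen as planned and treat it as a prescreen, keeping the clone stocks because a negative does not exclude binding to a scarce antigen. Sequence the hits that repeat and are clean on albumin, and group them by heavy-chain CDR3. Give a section to the best clone in each family before taking any second representatives, and let the tissue staining decide which are useful.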